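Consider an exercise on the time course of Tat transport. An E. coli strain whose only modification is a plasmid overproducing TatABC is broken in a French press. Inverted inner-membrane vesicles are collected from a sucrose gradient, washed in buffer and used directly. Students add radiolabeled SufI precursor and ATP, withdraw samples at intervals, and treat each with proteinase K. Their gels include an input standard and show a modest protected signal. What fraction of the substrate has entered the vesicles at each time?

The ordinary calculation applies. Divide the protected signal by the input signal, correcting for the share of each sample loaded. If the standard represents one tenth of the material used for a digested lane, the transported fraction is protected signal / (10 × standard signal). Include both precursor-sized and mature bands, and plot the fraction against time.

A weak signal would need more thought if the translocase had been extracted with detergent and rebuilt into liposomes. That procedure recovers too little MPIase, a glycolipid required for E. coli Tat transport, and it has to be supplied separately. These vesicles, however, went from the gradient to the assay without being dissolved. They retain their own MPIase, and the strain has the normal control of cdsA that lets the glycolipid rise with TatABC production. No supplement is needed, and modest efficiency is usual for such membranes.

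Validate the curve with the customary controls. Protection should disappear with a protonophore, with a twin-lysine signal peptide, and when detergent is present during digestion.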